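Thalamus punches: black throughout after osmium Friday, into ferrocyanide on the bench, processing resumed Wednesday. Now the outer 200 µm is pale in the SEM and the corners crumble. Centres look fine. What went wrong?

Five days in ferrocyanide is almost certainly the cause. At room temperature, that step normally lasts hours, or about a day for large blocks. Prolonged exposure can remove bound osmium and degrade tissue, and the outside gets the greatest exposure, which fits a pale, fragile rim. The black interior on Friday and good centres now argue against poor penetration.

Next time, limit ferrocyanide to about 1.5 to 2 hours for a 1 mm punch. That can leave gradients at 2 mm, where 17 to 22 hours followed by more osmium can work well. The safe upper limit is uncertain, so follow a protocol validated for your size in full. If you need a weekend stop, leave the punches in cold buffer after aldehyde fixation and start osmium on Monday. If already osmicated, finish the ferrocyanide, wash well and hold in cacodylate at 4 °C. Run a spare punch on that schedule and compare edge and core in the SEM. If its corners still crumble, shorten the bath, check for drying during solvent changes and try fresh resin.

The existing centres may well be usable. Trim off the pale layer plus a margin, and check membrane continuity at high magnification before committing to a run. Re-embed the core if it needs support. Restaining won't repair the rim, so targets there will need new punches.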